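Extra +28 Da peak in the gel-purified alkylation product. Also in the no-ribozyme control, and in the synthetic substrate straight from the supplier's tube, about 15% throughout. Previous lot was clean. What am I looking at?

Most likely a formyl adduct left from synthesis or deprotection of this lot. Its presence in the supplier's tube clears your ribozyme and gel purification, although nominal mass alone won't identify it.

1. Formylation adds 27.995 Da. It is particularly plausible if the oligo has an amino linker or was made with dmf-protected G. Intact dmf at +55 would support incomplete deprotection.
2. An ethyl group or two methyls add 28.031 Da, and could come from an impure amidite or a synthesis side reaction. Two independent methylations are unlikely without a +14 peak.

To distinguish them, digest both lots to nucleosides and compare by high-resolution LC-MS, where the 0.036 Da difference is easy to see. Alternatively, treat a small aliquot with 1:1 aqueous ammonia and methylamine for about 20 minutes at room temperature, provided any labels tolerate it, then dry and remeasure. Expect a little RNA cleavage. Loss of +28 supports formyl, while persistence is less conclusive because formylated amino linkers are resistant.

I'd send the supplier both lots' spectra and request a resynthesis, since PAGE is unlikely to remove this. Meanwhile, if the product carries the same 15%, the impurity is being alkylated about normally, so the lot is usable for screening. Include each +28 satellite with its parent when calculating conversion, and use clean material for final kinetics and characterisation.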